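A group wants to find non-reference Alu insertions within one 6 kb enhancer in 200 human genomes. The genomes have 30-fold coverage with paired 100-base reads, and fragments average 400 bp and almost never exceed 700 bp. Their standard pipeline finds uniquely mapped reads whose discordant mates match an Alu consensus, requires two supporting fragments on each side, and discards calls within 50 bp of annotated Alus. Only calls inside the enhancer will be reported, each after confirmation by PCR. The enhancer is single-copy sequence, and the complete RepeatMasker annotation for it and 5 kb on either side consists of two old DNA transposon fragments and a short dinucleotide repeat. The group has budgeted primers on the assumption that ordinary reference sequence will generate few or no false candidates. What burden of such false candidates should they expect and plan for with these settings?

An Alu already in the reference is the most obvious source of a false call. A read in unique sequence beside it has a mate inside the repeat, and if the aligner places that mate at another copy, the pair resembles evidence of an insertion. A 50 bp exclusion zone is much shorter than a 400 bp fragment, so across a whole genome I would expect this filter to let such pairs through.

Here, though, the mate would have no Alu to land in. Fragments almost never exceed 700 bp, and there is no annotated Alu in the enhancer or for 5 kb on either side. The old DNA transposon fragments are unrelated to Alu and should not match its consensus. The dinucleotide repeat might spoil a few alignments, but it would not supply convincing Alu mates on both sides of a site. Because the enhancer is single-copy, reads from some duplicate next to an Alu are also unlikely to be assigned to it.

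That leaves chimeric library fragments, which deserve a rough calculation with 200 genomes involved. At this coverage, each genome contributes about 45 suitably oriented reads within 300 bp on one side of a given position. If I assume that 1% have chimeric mates and a tenth of those are Alu, I expect about 0.045 misleading fragments per side. The chance of at least two is about one in a thousand, and of two on both sides about one in a million. Even tens of thousands of windows across the cohort would give well under one false call, provided the genomes are called individually and duplicate reads are counted once, as is usual.

I would expect zero false candidates from ordinary reference sequence, or perhaps one or two. An unusually poor library or a structural variant could add an occasional call, which the planned PCR would examine anyway. I am confident enough in that estimate to keep both the settings and the primer budget unchanged.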